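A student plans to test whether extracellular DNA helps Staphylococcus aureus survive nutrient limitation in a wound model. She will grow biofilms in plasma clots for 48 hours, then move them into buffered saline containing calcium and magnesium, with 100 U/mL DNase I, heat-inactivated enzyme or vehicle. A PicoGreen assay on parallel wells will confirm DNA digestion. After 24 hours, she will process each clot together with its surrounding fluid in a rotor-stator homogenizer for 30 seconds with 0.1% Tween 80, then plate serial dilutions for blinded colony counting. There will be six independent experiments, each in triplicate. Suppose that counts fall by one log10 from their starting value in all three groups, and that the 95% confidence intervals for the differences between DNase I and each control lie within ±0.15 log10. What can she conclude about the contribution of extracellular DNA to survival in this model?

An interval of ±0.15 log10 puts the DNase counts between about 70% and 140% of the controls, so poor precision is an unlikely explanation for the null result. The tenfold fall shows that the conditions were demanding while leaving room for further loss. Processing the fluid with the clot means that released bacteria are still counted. But does a colony represent the same number of living cells in every group? A clump and a single cell each give one colony. S. aureus grows in clusters that extracellular DNA helps hold together, and thirty seconds of homogenization with detergent may break up the clot without separating them. DNase could therefore raise the number of colonies per survivor. If control particles averaged six living cells and treated particles two, the treated group could have only a third as many survivors and give identical counts. That bias would recur in every experiment, so narrow intervals cannot exclude it, and inactive enzyme would not reproduce it.

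She can conclude that recoverable colony counts were similar, but the contribution of DNA to survival remains unresolved. She should split the homogenates from every group and mildly sonicate one half until counts plateau, using settings that do not harm a dispersed culture, then confirm by microscopy that particle sizes match. Only if counts still agree can she say that digestion had little effect on survival.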